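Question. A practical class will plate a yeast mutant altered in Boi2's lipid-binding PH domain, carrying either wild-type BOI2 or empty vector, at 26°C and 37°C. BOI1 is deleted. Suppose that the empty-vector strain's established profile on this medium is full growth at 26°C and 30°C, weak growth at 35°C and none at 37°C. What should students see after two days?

Model answer. Boi1 cannot cover for its paralog, since it is absent.

Using only a cool plate and a hot one can deceive if heat also brings about changes that compensate for a mutation. Some Boi1 pocket mutants fail at 35°C but recover at 37°C, perhaps owing to increased PI(4,5)P2, so new alleles should be screened at an intermediate temperature as well.

For that to mislead anyone, there must be an unrecognised recovery at the chosen temperature. This strain's profile is already known, with the same construct and medium, and it grows worst at 37°C. One restrictive temperature is enough.

Students should see both strains grow at 26°C, and only the one given wild-type BOI2 grow at 37°C. They can use the two plates as planned and read the difference as complementation.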